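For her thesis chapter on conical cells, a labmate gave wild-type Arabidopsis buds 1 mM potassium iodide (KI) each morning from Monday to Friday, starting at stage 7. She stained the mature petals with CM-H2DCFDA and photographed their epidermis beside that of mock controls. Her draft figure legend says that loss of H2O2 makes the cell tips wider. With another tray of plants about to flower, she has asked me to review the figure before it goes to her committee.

Stain for superoxide as well as H2O2 before keeping that legend. Because H2O2 lies downstream of superoxide, it is natural to assume that scavenging it leaves superoxide alone. However, repeated KI treatment can make mature petals brighter with the superoxide dye dihydroethidium (DHE). H2O2 seems to hold superoxide in check, by a mechanism unknown in petals. Wider tips could therefore reflect less H2O2, more superoxide or both.

The rise looks large, but its support comes only from images and other labs' results are inconsistent. Use the next tray to establish its direction and size.

1. Repeat your schedule with mock, KI and 5 mM n-propyl gallate groups. Gallate scavenges superoxide and should lower DHE fluorescence.
2. Harvest at stage 14, when both signals normally peak. Share sibling petals between the two dyes, each made up in 50 mM phosphate buffer at pH 7.4.
3. Give one set 40 µM DHE for 30 minutes. Excite at 514 nm and collect 520–600 nm.
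4. Give the other 10 µM CM-H2DCFDA for 30 minutes, followed by three buffer washes. Excite at 488 nm and collect 500–570 nm.
5. Choose the DHE gain using KI petals, since a gain suited to mock petals may saturate them. Choose the CM-H2DCFDA gain using mock petals. Inspect the remaining groups, then leave the settings fixed.
6. Measure the middle of the adaxial blade, avoiding the flat basal cells.
7. For each dye, calculate (treated − background)/(mock − background). With KI, expect DHE above one and CM-H2DCFDA below one. These are relative indicators, as neither dye is fully specific.

If that pattern appears, write that wider tips accompanied a lower H2O2 signal and a higher superoxide signal. This does not establish superoxide as the cause either. One sensible but untested follow-up is to titrate gallate into the KI treatment until DHE matches mock, then see whether the tips remain wide. Take care not to overshoot, because removing superoxide also widens them.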